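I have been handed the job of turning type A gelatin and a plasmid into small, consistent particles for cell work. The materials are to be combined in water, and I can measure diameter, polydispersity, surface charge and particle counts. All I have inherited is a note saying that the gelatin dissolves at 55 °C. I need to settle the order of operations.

My instinct is to add DNA while the chains are hot and loose, but that would probably double the diameter and spoil uniformity. Perhaps packing needs some helical gelatin. Whatever the mechanism, my priority is to dissolve hot and then get both solutions to 37 °C.

I will use purified water around pH 6, put 100 µg/mL DNA into an equal volume of 2–10 mg/mL gelatin, and vortex flat out for one minute. That covers 20:1 to 100:1. I want 150–200 nm and polydispersity near 0.2, just off neutral charge. Since neutral complexes clump, I cannot guess between good ratios.

Heat becomes useful once the particles exist. Four passes through 55 °C for 30 minutes and 0 °C for 5 minutes should toughen them without a crosslinker attacking the DNA. I will track counts across four hours in 37 °C medium against an uncycled sample.

The basis is only one gelatin, with cycling at 30:1 alone, and room temperature might mix equally well. I should therefore run my own temperature screen too.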